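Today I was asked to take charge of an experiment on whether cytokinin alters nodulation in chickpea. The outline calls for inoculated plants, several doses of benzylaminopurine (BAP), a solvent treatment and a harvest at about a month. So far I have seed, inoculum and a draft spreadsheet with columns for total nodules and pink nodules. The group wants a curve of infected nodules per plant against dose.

The pink column cannot give me that curve. At roughly 5 to 10 micromolar BAP, chickpea can make pseudonodules that are pink by three or four weeks despite having no rhizobia. Counting them could flatten a real decline or turn it into a rise. Both kinds of structure can have peripheral vasculature, nitrate suppresses both, and a broad shape is merely suggestive. I need to see cells.

First, I will add uninoculated plants at each BAP dose as negative references. The inoculated solvent plants will be my positives, and uninoculated solvent plants will warn me of contamination.

At harvest I will count everything resembling a nodule and section through the centres. Above all, I must not let pink ones skip this step. I can cut 100 micrometre vibratome slices in 3% agarose, or use a razor once I know that my hand sections distinguish the references.

Next comes 0.05% toluidine blue at pH 4.4, with the timing worked out on those references. I will write "infected" for large central cells with dark purple contents, "uninfected" when several slices reveal only smaller cells with unstained interiors, and "unscorable" for decay. I will ignore wall staining.

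If numbers are overwhelming, I will sample at random within plants and calculate infected nodules as plant total times sampled infected fraction. No dose gets to borrow another's fraction.

To check for rhizobia, I will take about ten pseudonodules from different plants, give them five minutes in 1% sodium hypochlorite, rinse, crush and plate on rhizobial medium at 28°C, alongside true nodules. Colonies could be other bacteria, so I will test whether they nodulate sterile-grown chickpeas without cytokinin.

The evidence for pink pseudonodules is narrow and qualitative, and I have no error rates for plants given both BAP and rhizobia. I will therefore log colour beside each verdict to see how they agree. My curve will describe infection, leaving fixation untested.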